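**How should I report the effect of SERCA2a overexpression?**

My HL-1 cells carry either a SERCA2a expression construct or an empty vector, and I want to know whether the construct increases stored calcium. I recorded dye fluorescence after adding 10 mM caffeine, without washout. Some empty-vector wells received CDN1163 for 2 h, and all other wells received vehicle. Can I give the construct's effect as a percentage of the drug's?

Use your vehicle-treated empty-vector wells as the reference. Besides raising the peak, CDN1163 dose-dependently extends half-decay from a few seconds to tens of seconds, perhaps through slower Na⁺/Ca²⁺ exchange, though that is unproven. Greater SERCA activity need not do this, and the delay may inflate the drug's peak, understating your construct's effect.

Calculate 100 × (peak − baseline) / the mean rise in same-plate reference wells. Then measure every well's time from peak to half that rise. Taller peaks with normal timing support extra loading. Flag much slower wells as confounded.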